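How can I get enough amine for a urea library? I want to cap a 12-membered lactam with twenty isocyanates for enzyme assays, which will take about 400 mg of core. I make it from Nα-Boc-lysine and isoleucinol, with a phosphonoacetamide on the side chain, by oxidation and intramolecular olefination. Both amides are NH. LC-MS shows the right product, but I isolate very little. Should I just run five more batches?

Fix the ring closure first, since every urea depends on it. Chains with two secondary amides often lose half or more at this step. A temporary 2,4-dimethoxybenzyl (Dmb) group on the lysine ε-nitrogen can bring the yield to around four fifths.

Start from Nα-Cbz-lysine, because Boc tends to cyclize worse. Reductively aminate with 2,4-dimethoxybenzaldehyde (1.3 equivalents), acetic acid and NaBH₃CN in methanol at 40 °C overnight. Only then attach the phosphonoacetyl group, couple isoleucinol and oxidize. Add the aldehyde over two hours to Zn(OTf)₂, TMEDA and triethylamine (2.2, 1.2 and 4 equivalents) in THF, ending near 5 mM, and stir overnight. Four hours in 9:1 TFA/thioanisole at 50 °C removes Dmb and Cbz together. Neutralize the salt and make your ureas.

Don't take the shortcut of putting Dmb on isoleucinol. That nitrogen ends up beside the aldehyde, and you may get no ring at all, probably through crowding. That explanation is inferred, so confirm the improvement on a small batch.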